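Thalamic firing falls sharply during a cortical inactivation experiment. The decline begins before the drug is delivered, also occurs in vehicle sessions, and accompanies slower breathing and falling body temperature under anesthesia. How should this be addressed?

The likeliest cause is deepening anesthesia compounded by hypothermia. A decline that precedes the drug and appears with vehicle can't be attributed to cortical inactivation.

Stabilize the animal first. Hold it at 37 °C with a feedback pad from induction, check the airway, and give oxygen and warmed fluids. Reduce anesthetic gradually while keeping the pedal reflex absent, typically to around 1% isoflurane if that's your agent. Stop if breathing doesn't recover.

Next time, require 20 minutes of stable firing, breathing and temperature before injecting, and interleave vehicle sessions. If firing still falls, look for burst suppression in the cortical LFP, indicating excessive depth, or shifting waveforms, indicating probe drift. Awake recording is the fallback.

Keep existing sessions only where physiology was stable, comparing against time-matched vehicle data.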